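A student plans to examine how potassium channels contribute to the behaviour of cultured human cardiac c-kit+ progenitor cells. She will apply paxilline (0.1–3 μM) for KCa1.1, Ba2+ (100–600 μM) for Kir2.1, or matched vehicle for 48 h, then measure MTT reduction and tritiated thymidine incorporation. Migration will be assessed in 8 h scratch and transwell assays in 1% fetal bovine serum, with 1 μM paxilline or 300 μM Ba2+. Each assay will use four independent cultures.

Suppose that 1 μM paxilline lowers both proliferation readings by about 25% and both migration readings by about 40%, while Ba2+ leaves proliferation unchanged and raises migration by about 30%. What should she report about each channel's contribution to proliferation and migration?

If her conclusions proved wrong despite clean vehicle controls, the first place to look would be blocker selectivity. Paxilline blocks KCa1.1 at nanomolar concentrations, whereas substantial SERCA inhibition generally needs several micromolar or more, so off-target action is unlikely to explain these effects at 1 μM. Ba2+ at 300 μM also blocks related inward rectifiers, but broad potassium channel block mostly needs millimolar levels. Increased migration with unchanged proliferation also argues against general toxicity.

Another unseen step is barium precipitating with sulfate in the medium, which could produce a false negative over 48 h. The migration response suggests that active barium is available, at least over 8 h, but she should check her medium's sulfate content and look for precipitate before relying on the null result.

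Reduced division could also masquerade as reduced migration, but a 25% deficit over 48 h corresponds to only roughly 5% over 8 h. That cannot explain a 40% fall in two different assays.

She should report that KCa1.1 activity supports both proliferation and migration, since blocking it lowers them by about 25% and 40%. The Ba2+-sensitive inward rectifier, most likely Kir2.1, restrains migration, which rises about 30% on block, and shows no detectable contribution to proliferation under these conditions. These are reasonable pharmacological conclusions, and knockdown would make the molecular assignments firmer.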